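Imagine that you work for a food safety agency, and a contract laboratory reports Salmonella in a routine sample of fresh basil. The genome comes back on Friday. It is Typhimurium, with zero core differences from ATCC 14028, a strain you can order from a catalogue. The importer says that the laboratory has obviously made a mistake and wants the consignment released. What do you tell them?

You tell them that the match cannot clear the basil. That strain has descendants in crops, animals and rivers, often with the same core genome as freezer stocks. Contamination is possible, but you need other evidence.

So ask whether the laboratory uses the strain, and whether it was handled alongside this sample. Then look beyond the core. Engineered markers point to a laboratory, while newly gained natural plasmids or prophages lean towards life outside. Usually you find neither, which decides nothing. Trace where other matching isolates came from, and have unopened basil tested independently.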